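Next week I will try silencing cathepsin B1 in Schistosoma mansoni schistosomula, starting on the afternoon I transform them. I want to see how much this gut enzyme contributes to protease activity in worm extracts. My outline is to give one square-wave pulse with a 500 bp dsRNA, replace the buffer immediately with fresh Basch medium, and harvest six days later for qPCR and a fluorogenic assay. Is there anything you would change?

I would leave the dsRNA with the worms and omit the pulse. With your immediate buffer change, expect a gut transcript to fall very little, which could make cathepsin B1 look unimportant. Continuous soaking takes away more than three quarters of such transcripts, apparently through the larvae swallowing the dsRNA. Pulsing as well brings no clear benefit.

Put roughly 400 fresh schistosomula into 1 ml of Basch Medium 169 containing 5% serum. Add dsRNA to 30 µg/ml and keep it there until harvest on day six. If you are tempted to add more, stop at 90 µg/ml, since higher doses damage the worms and silence no better.

Other groups' experience with these methods is mixed, so confirm the choice at your own bench. Split two separate transformations between the soak and your outlined protocol, include irrelevant dsRNA under both, and compare cathepsin B1 by qPCR on day six. Provided the soak lowers it enough and does at least as well, make your enzyme extracts from soaked worms.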